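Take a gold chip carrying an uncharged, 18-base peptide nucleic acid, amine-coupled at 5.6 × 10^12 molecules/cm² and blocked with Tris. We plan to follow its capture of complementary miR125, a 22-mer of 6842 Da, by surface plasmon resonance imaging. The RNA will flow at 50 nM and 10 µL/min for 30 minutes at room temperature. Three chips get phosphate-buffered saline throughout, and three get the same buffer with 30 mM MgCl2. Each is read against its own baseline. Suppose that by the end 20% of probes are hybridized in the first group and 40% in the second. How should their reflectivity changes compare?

Reflectivity change is approximately proportional to the mass captured near the gold. At 20% occupancy, 1.12 × 10¹² RNA molecules/cm² weigh about 13 ng/cm², and at 40% they weigh about 25 ng/cm². The flow supplies 15 pmol, ample against the 3.7 pmol/cm² needed.

Magnesium could add signal of its own. However, its bulk refractive index and any adsorption to the chip are already in the baseline. Only ions arriving with the RNA count, and even eleven per strand add about 270 Da, or 4%, while displacing sodium. Their optical contribution is probably a few percent, far short of the twofold difference.

Magnesium could also hold unhybridized RNA on the surface. To raise the ratio from two to three, this would require another 13 ng/cm². That is unlikely, because neutral probes offer no phosphates for bridging, the activated groups are capped with Tris, and the RNA is dilute. In the other direction, magnesium-promoted cleavage could remove mass, but it is negligible over 30 minutes at room temperature and near-neutral pH.

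The magnesium chips should therefore show about twice the reflectivity change of the others, corresponding to roughly 25 versus 13 ng/cm² of RNA.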